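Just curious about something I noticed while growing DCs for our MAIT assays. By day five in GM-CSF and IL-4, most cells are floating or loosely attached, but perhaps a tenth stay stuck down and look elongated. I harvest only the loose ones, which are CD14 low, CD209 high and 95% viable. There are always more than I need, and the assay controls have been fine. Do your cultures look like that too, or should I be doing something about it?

That's normal for monocyte-derived DCs, and you don't need to change anything. By day five in GM-CSF and IL-4, most cells float or sit in loose clusters, while a minority stay attached and stretch out. Those are usually more macrophage-like cells or simply stickier DCs, and their share varies with the donor, serum and plastic. A tenth is unremarkable.

Your harvested cells have the right phenotype and excellent viability, so keep collecting them with a gentle rinse and leave the rest behind. Scraping would only give you a more mixed population.

If the stuck fraction ever climbs across several donors and the loose cells stay CD14 high, try fresh IL-4 first, since weak IL-4 lets monocytes drift towards macrophages. A quick photo of today's culture would make a handy reference for when you next change cytokine or serum lots.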